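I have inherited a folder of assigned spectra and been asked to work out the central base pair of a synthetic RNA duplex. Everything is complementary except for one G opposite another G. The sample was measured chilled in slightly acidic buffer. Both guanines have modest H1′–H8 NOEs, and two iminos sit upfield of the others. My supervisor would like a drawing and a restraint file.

My first impulse is to enter two anti torsions, but that assumes the bases hold still. If they trade syn and anti roles, broadening could erase the strong NOE I would use to recognize syn. I cannot count two imino bonds either, because this buffer could keep an exposed proton visible.

I will provisionally draw an exchanging Hoogsteen pair, with the anti imino bonded to the syn O6, the anti amino bonded to N7, and the syn imino free. Today I can check for broad aromatics and extra neighboring iminos, and remove broadened peaks from the distance list.

The deciding experiment needs a strand with N1-methylguanosine at one mismatch position, which should trap that residue syn. I will measure its C8, expecting it around 4 ppm downfield of the helical anti guanines, and compare its H1′–H8 NOE with cytosine H5–H6 for similar strength.

The precedent is small, and the methyl could create its own structure. I therefore need the syn imino gone and the others essentially unmoved. If that holds, I will deliver two restraint files, one for each orientation.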